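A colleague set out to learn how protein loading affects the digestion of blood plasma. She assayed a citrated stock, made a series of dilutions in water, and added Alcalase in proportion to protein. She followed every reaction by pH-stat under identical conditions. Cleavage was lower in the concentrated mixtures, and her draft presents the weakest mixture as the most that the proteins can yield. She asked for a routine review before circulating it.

The stock went straight into the dilution series, so salts and anticoagulant rose in step with protein. This design cannot separate their effects. More seriously, it has no clean baseline, because dialysable material can cost about a third of the measured hydrolysis even at low loading.

She should split the plasma and dialyse one part cold, using a cutoff around 14 kDa, until successive changes of distilled water stay close to 1 µS/cm. She must then reassay its protein and set dilutions and enzyme additions from the new figure. Both parts should be digested at each extreme of her range.

Percentage hydrolysis is 100 times the milliequivalents of base, divided by the product of protein mass in grams, α and h. For bovine plasma at pH 9 and 60 °C, α is 0.992 and h is 8.3 meq/g.

Higher values after dialysis would overturn her claimed maximum. Since this effect has limited documentation, she should verify it by measuring free amino groups. Her existing numbers remain relevant to a process using untreated plasma.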